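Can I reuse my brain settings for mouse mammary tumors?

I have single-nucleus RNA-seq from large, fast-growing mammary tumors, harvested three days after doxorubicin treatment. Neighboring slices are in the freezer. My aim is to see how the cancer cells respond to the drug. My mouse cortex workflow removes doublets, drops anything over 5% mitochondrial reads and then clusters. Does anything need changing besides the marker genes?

Best answer: Raise that limit to roughly 50% of each nucleus's UMIs. Large, treated tumors often contain dying regions, whose nuclei can carry abundant mitochondrial RNA even when well prepared. At 5%, you might lose most of a sample, including the responding cancer cells. Subcluster the high-mitochondrial nuclei, identify them by markers and inferred copy number, and stain neighboring slices for cleaved caspase-3. Retain what the tissue supports, and reject low-complexity clusters of no clear identity. Treat 50% as provisional in mice, and run your response analysis both including and excluding these nuclei.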